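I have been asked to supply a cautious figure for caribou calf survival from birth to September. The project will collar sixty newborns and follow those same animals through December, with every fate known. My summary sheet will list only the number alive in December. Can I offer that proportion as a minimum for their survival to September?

Most people would just use December's figure as the floor. I would resist that with calf:cow ratios from partial counts, since later autumn surveys record higher ratios in Newfoundland caribou during population growth. But I will have a fixed set of calves, all accounted for. Every calf alive in December must have been alive in September, and the denominator stays at sixty, so survival cannot rise. I will divide December's survivors by sixty and report that as a lower bound on these calves' survival to September.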